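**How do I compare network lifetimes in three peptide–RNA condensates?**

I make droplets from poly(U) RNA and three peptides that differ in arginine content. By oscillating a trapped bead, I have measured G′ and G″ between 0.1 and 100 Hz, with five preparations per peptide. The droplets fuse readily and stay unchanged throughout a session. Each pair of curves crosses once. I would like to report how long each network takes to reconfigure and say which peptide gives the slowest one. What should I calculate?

**Best answer**

Fit both moduli to a two-mode Maxwell model, also called the Burgers model, and report its longer time, τ₁:

G′ = η₀τ₀ω²/[1 + (ωτ₀)²] + η₁τ₁ω²/[1 + (ωτ₁)²]

G″ = η₀ω/[1 + (ωτ₀)²] + η₁ω/[1 + (ωτ₁)²]

Each η is a mode's viscosity. Theory assigns τ₀ to chain conformational motion and τ₁ to network reconfiguration, although your measurement does not observe either motion directly.

It is tempting to use 1/ω at the crossing, but that value lies between the two times, and it sits nearer τ₀ once η₀/η₁ passes about 0.25. Put equal viscosities and times of 10 and 200 ms into the equations, and you get one tidy crossing corresponding to about 11 ms. If arginine content shifts the viscosity ratio, you could end up comparing chain motion for one peptide with network turnover for another. How often this happens is uncertain, so let your fitted ratios tell you.

Start by multiplying your frequencies by 2π to get rad/s. Fit the two curves with one set of nonnegative parameters, keeping τ₀ < τ₁. Weight the residuals by their errors, and restart from several initial guesses.

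Next, use the residuals and an information criterion such as AIC to see whether something simpler will do. If τ₀ cannot be told from zero, set it to zero so that the fast mode contributes only η₀ω to G″. If one mode describes the data, use one.

Then bootstrap your preparations. The standard error on τ₁ can approach 50%, so extend the sweep downward if τ₁ is loose or 1/τ₁ lies below your range. Verify that η₀ + η₁ agrees with low-frequency G″/ω and, approximately, with a viscosity from passive bead tracking.

Finally, rank the peptides by τ₁, list τ₀ and η₀/η₁ too, and treat differences within uncertainty as unresolved.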